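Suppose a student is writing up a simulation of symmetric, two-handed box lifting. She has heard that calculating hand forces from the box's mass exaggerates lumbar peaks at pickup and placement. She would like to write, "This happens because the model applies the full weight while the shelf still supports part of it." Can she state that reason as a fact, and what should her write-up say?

Question 1: Is her explanation established?

No. It is likely, but missing hand moments or grip forces may contribute.

Question 2: What can she state plainly?

Most such peaks are inflated, by up to about a quarter, and their timing shifts, although low-shelf pickup can be accurate. She should add that results differ between laboratories.

Question 3: What should she do?

She should check her own pelvis residuals, treating peaks that coincide with spikes as unverified. She should then write "probably because", use measured hand forces for peaks, and keep calculated ones for mid-lift.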